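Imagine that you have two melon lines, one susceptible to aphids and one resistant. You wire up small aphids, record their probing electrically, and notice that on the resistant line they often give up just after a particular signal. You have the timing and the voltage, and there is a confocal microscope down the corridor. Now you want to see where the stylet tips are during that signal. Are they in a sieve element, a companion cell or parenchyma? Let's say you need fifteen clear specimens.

Your instinct will be to pour liquid nitrogen right on the aphid, for speed. But think of that stream striking such a tiny animal. It tends to carry the aphid off and pull the stylets out, and there goes your pointer to the cell. So hang the aphid under the leaf and pour on top. The blade takes the force while the cold passes through.

Here is how you arrange that. Strap the leaf, still on its plant, to a rotating holder with an opening for the aphid. Fix the gold wire to a contact on that holder so everything moves together. Let the aphid grip the upturned underside, then roll it gently over, leaving room above to pour. If it was already feeding, make sure the signal carries on.

If you have suitable vacuum equipment, pump on the nitrogen for several minutes until it freezes, and use it within about fifteen seconds of releasing the vacuum. That should lessen the boiling that insulates the leaf. Otherwise, try ordinary nitrogen, which may be enough.

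When your signal appears, pour, still recording, and bury the leaf straight away in powdered dry ice. Snip it into 95 percent ethanol at minus 78.5 Celsius. Give it at least two days, then at least another at minus twenty, then let it warm slowly in a foam box.

Search the underside in ethanol under a stereomicroscope, lighting it from below. Don't discard a leaf because the aphid has vanished, since bodies usually break away from embedded stylets. Dissect from the top, through the xylem, to the phloem. Only afterwards trim out about fifty square millimetres for staining and confocal imaging. Confirm that the signal lasted until freezing and that you can see the tips. If you can't identify the cell, call it uncertain.

Even so, you will lose the stylets half to two thirds of the time. Fifteen specimens means thirty to forty-five freezes before dissection losses, so run a pilot and adjust. The case for shielding is practical experience with small aphids on thin melon leaves, with no figure for the improvement. Thick leaves and stems may freeze too slowly, so there you should first compare retention and preservation from both sides.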